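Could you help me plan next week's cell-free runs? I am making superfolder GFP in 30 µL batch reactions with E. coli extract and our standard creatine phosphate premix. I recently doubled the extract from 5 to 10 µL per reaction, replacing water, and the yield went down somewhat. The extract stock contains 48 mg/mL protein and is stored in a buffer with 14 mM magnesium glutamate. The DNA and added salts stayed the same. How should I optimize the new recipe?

A drop after adding extract can call for extra nucleoside triphosphates (NTPs) when final extract protein is well above the usual 10–20 mg/mL. Yours is 48 × 10/30, or 16 mg/mL, up from 8. That is the ordinary range your premix was designed for. Leave the NTPs as they are, since doubling or tripling them here would probably inhibit expression.

Go ahead with a routine magnesium titration. Carryover from the extract rose from about 2.3 to 4.7 mM, which could have taken you past the optimum.

1. Keep 10 µL of extract and hold DNA constant.
2. Vary added magnesium in 2 mM steps, from about 6 mM below your present level to 4 mM above it, as your premix allows.
3. Include the old 5 µL recipe and a no-DNA blank for each extract volume.
4. Titrate potassium at the best magnesium level if yield remains low.
5. Confirm the winning condition on another day.

If the tuned reaction does no better than the old one, return to 5 µL and save the extract.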